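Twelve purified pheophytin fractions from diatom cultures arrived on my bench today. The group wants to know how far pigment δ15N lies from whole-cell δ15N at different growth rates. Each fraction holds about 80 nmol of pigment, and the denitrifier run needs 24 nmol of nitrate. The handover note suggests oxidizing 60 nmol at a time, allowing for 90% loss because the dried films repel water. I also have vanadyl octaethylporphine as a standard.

I should digest 6 nmol portions in 0.05 M persulfate made up in 0.5 M sodium hydroxide. Four nitrogens per molecule gives 24 nmol at full conversion. Repelling water does not justify a tenfold allowance: my standard is hydrophobic too, yet this reagent converts nearly all of it without irradiation. Poor yields from other recipes probably come from insufficient base.

That is not established for diatom extracts, so they will still receive six hours of ultraviolet light in minimal dichloromethane. I will leave some splits unexposed and drop the step only if both recovery and δ15N match.

The reagent takes 1.35 g of recrystallized potassium persulfate and 2.0 g of NaOH per 100 mL. I will add 1 mL to each fully dried sample, standard and solvent blank in combusted vials, tighten the caps, and autoclave at 120°C for 55 minutes.

Chemiluminescence should show about 24 nmol above the blank. If it shows much less, I will check alkalinity first. The standard's δ15N should land within roughly 0.4‰ of its elemental analyzer value.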